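Dear student,

You can take away something important and see no change, provided that something else does its job.

Microbiologists run into this when they delete a bacterial system that destroys incoming DNA. The deletion can release a normally silent enzyme that also attacks the DNA. About as little gets through as before, and the original defence looks worthless.

Cell biologists meet it with annexin A2, a surface protein that two enzymes cut at nearly the same place. Inhibit either, and a similar fragment still appears on the blot. Only inhibiting both preserves the protein. In neither field does the simple readout say which agent did the work.

Now consider your proposal.

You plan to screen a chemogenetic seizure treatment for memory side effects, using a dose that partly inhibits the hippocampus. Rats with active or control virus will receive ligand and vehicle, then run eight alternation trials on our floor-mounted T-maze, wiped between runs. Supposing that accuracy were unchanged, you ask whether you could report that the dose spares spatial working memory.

I wouldn't yet. Your treatment corresponds to the deletion or the single inhibitor, and alternation to the unchanged readout. The stand-in is probably recognition of the arms, whose appearance and texture outlast wiping. Like the second cutting enzyme, these cues are there all along. The standard task can miss a partial deficit, so you might declare a harmful dose safe.

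Please include a rotated condition from the outset. Use a symmetrical cross with north blocked, and give at least four drug-free rotation sessions after standard training. Between sample and choice, turn it 90° or 180°, balancing angle and direction in an unpredictable order. Block the new north arm, release from south, and reward the room location opposite the sample. Keep delays near ten seconds in both versions. If accuracy still holds, use Bayes factors to establish whether you have evidence of sparing or merely an inconclusive result.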